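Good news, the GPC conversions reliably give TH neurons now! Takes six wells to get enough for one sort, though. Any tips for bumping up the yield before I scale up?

Nice! First compare TH counts in a fixed sister well with cell counts after dissociation and sorting, since neurons are easily lost at harvest.

If plenty are there beforehand, try papain or Accutase with DNase, minimal trituration and BSA-coated tubes. Sort with a 100 µm nozzle at low pressure, and harvest earlier if the neurites have become a dense mat.

If few cells are TH-positive, check your medium. Fibroblast-style NDiff227 with CHIR99021, SMAD inhibitors and valproate can cut TH yield severalfold in human GPCs converted with Ascl1, Lmx1a and Nurr1. Try B27/Neurobasal from day 3 without that cocktail, keeping growth factors, cAMP and doxycycline, though the gain may vary by line. Also titrate the virus, and add REST knockdown if you aren't already using it.

If the wells are sparse, test half and double your seeding density, and check that BDNF and GDNF are fresh.

Judge one pilot plate by live TH neurons recovered per well. If nothing beats your current setup, pooling six wells is perfectly reasonable.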